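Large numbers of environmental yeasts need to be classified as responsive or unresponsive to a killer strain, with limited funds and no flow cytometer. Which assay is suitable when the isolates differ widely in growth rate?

Use a methylene blue agar assay, with each environmental isolate as the lawn and the killer spotted on top. Add late readings and microscopy, because a yeast can respond by elongating without clearing, staining or dying. Each isolate is compared with its own surrounding growth, so growth rate matters much less than in a fixed-time optical density assay.

1. Prepare YPD agar buffered to pH 4.5 with citrate-phosphate, containing 0.003% methylene blue.

2. Swab on a light suspension, around OD600 0.05 to 0.1. Small plates or half plates keep costs down.

3. Add dense 5 µL spots of the killer and a non-killer control, ideally its cured derivative. Include a known sensitive lawn in each batch.

4. Incubate at 20 to 22°C, inspect daily, and score each isolate when its lawn first becomes confluent, then again two days later.

5. Keep negatives for about two weeks (the timing is uncertain), watching for white or raised rings. Ring or not, compare cell shape beside both spots and in distant lawn.

Call an isolate responsive if there is a clear zone, blue margin or increased elongation around the killer alone, recording each separately. Label negatives without microscopy "no killing detected; morphology not assessed". Record poor lawns as unscorable, and repeat borderline results plus a tenth of the rest. Avoid ranking sensitivity by zone width, because slow lawns tend to give larger zones.

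For very fast growers, dilute the lawn tenfold or give the killer a day's head start. For very slow ones, put concentrated cell-free supernatant in wells, so the killer cannot starve them. If a plate reader is available, growth in killer versus control supernatant is a good alternative for inhibition only, read when each control reaches mid-growth.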